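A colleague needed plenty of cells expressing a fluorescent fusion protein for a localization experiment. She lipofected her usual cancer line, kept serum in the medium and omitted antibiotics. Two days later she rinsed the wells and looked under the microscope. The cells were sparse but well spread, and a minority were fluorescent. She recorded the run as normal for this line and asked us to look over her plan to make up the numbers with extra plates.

Extra plates would repeat the same loss at greater cost. The rinse removed detached cells, so she judged the transfection by its survivors. A sensitive line can lose half or more of its cells after lipofection, often through caspase-dependent apoptosis, and nothing in her protocol directly blocks that process.

Before scaling up, she should try the pan-caspase inhibitor Q-VD-OPh. It goes into complete medium at 100 µM, and the complexes follow 20 minutes later with no medium change in between. The inhibitor must then stay on the cells until her two-day readout, even if she feeds them. This can keep more cells alive and also make a larger share fluorescent, although the reason for better expression is unsettled.

Because the evidence covers few lines, she should run three wells with inhibitor and three with equal DMSO, beside untransfected cells. She should save the floaters, pool them with the attached cells and count the fluorescent cells that exclude a viability dye. If her protein's location depends on caspase activity, this treatment is unsuitable.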